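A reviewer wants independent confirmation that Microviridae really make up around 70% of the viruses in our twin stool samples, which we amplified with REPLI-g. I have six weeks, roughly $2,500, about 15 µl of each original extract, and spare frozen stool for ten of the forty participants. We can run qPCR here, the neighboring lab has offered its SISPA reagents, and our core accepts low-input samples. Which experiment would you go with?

I'd resequence about twelve original extracts without REPLI-g, using a library prep that captures both single- and double-stranded DNA, such as IDT's xGen ssDNA & Low-Input kit. REPLI-g strongly favors small single-stranded circles, so the true figure may be well below 70%. Confirm the kit with your core, since standard ligation and tagmentation preps largely miss ssDNA.

Choose samples spanning your Microviridae range, including some with spare stool. Use about 5 µl each with minimal indexing cycles, and aim for 5 million read pairs. Include a blank and a known mixture of phiX174 virion DNA and lambda DNA to measure remaining bias, telling the core so those reads aren't filtered out. This should be near your budget, but get a quote and turnaround now. Compare both datasets using the same pipeline, reporting read fractions and length-normalized abundances.

If the core can't deliver in time, run qPCR for your dominant Microviridae and several dsDNA phages before and after REPLI-g. That measures enrichment cheaply, though it won't give a community percentage.

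I'd skip SISPA. Run straight from tagged reverse transcription into PCR, it can leave Microviridae just as dominant, possibly because ssDNA accepts primers while dsDNA stays closed. Agreement with REPLI-g could therefore reflect a shared bias. This varies between labs, so test your neighbors' protocol on the phiX174 and lambda mixture if you do use it.

If the proportion drops without REPLI-g, report the new estimate, describe the 70% as a share of amplified reads, and check whether your twin comparisons still hold.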